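Dear student,

Cells in trouble often stop showing the signs by which we find them. A young zebrafish's liver, for instance, can be stained through its natural biotin. Make its cells overproduce UHRF1 and the stain eventually fails, probably because they lose their usual functions. You could record no liver in a fish that has one.

Immunologists meet this pattern after vaccinating against a self antigen. Their receptor-binding probes can overlook weakened T cells inside tumours, probably because the receptors can't grip well enough. The count then omits cells that are really there.

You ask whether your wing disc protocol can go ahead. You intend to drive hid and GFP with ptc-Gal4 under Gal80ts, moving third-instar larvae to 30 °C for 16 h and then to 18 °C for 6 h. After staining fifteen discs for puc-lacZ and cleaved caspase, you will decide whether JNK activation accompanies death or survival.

That decision treats a blank cell as an inactive one, even when it is close to destruction. Your apoptotic cells stand where the altered liver and weakened T cells stood, with puc-lacZ as the label that fails. It runs low in advanced apoptosis, probably a consequence of death itself. You would see bright survivors beside faint dying cells, and wrongly tie JNK to survival alone.

Please shorten the 16 h pulse to 6 h, keeping your 6 h at 18 °C, so that you dissect 12 h after the first shift. Both populations show the reporter then. Nothing in the fish or the tumours would warn you that you can also look too soon, but this reporter trails caspase by hours, and is nearly unchanged at the end of the short pulse. Include shifted discs without hid, and if your recovered discs show caspase but no more reporter than those controls, lengthen the recovery first.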